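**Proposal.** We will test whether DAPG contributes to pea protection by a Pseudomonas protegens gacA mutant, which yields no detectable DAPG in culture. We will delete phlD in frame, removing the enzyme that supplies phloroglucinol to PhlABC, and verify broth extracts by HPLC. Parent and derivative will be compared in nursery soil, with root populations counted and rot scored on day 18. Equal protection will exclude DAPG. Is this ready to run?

**Review.** Most readers would worry about unequal colonisation, but your root counts will reveal that.

My concern is that you disable a single step and judge it by a final outcome. When something else can do that step's work, the outcome survives and the pathway is undervalued. Protein researchers meet this when an added nuclear import signal rescues a deleted motif and hides its role in partner association, possibly by binding in its stead.

Your replacement could be phloroglucinol from the soil community or the peas. Broth extracts would miss it, and you might reject an antibiotic that is helping. The evidence for this in soil is indirect, but gacA phlD cells do make DAPG when fed in culture.

Equal protection after deleting phlD therefore cannot exclude DAPG. Before sowing, please add an in-frame phlA deletion in the gacA background. Assay all three strains for inhibition and DAPG on agar with and without 50 µg/mL phloroglucinol, including solvent and phloroglucinol-only controls. If only the phlA deletion weakens protection and prevents rescue, report that DAPG is probably being made from external precursor.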